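It is easy to blame an actin-disrupting drug when secretory granules in endothelial cells start fusing with one another. Yet the drug alone does little. The surge also needs the antibody added to mark secreted cargo, which traps that cargo at its exits. A label on living material can help create what is seen.

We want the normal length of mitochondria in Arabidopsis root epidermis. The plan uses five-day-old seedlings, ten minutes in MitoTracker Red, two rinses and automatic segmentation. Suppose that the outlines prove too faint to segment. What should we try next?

Here too a label meets a working structure, which may respond, and improving the signal by adding more risks a greater response. The dye is our antibody, although it needs no accompanying drug. On limited evidence, MitoTracker Red makes Arabidopsis mitochondria look longer than protein markers do, by an unproven mechanism. Stronger staining could give crisp outlines of the wrong length, so change the marker.

1. Measure normal length in unstained seedlings expressing a bright matrix-targeted fluorescent protein.
2. Confirm it with an outer membrane reporter.
3. If dye is essential, compare stained and mock-stained reporter seedlings in the reporter channel, matching solvent, rinses and timing.
4. If lengths differ, cut concentration and staining time, and retest until the confidence interval excludes any difference that matters.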